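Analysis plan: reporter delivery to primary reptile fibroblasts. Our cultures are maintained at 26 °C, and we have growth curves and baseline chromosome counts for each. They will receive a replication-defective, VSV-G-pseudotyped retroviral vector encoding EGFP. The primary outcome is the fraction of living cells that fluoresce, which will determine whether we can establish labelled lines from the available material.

Infection temperature will be chosen separately from growth temperature, because mammalian retroviral vectors deliver poorly at 26 °C. Cells will spend 16 hours with vector at 37 °C, then return to 26 °C in fresh medium. We will score fluorescence on days three and six. Sea turtle fibroblasts tolerate this brief warming, and roughly a third may become labelled. Because the evidence is narrow, we will first compare replicate wells at 26, 30 and 37 °C, alongside vector-free controls, and adopt the condition yielding the most viable fluorescent cells that resume dividing.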